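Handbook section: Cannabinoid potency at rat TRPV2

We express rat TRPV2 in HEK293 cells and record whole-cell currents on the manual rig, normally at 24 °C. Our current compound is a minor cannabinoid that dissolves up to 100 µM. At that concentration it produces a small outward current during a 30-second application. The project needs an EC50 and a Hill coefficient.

Sensitize the channels with heat, then record warm. Unprimed currents are tiny, and primed currents can still climb for minutes at room temperature, so timed applications distort the curve.

1. Use calcium-free solutions and one cell per coverslip, since heating alters the neighbors.
2. At −70 mV, without agonist, heat once to about 60 °C at 5 °C/s. A steep inward current near 55 °C confirms activation.
3. **Cool to 42 °C and stay there.** This is below the heat threshold but makes steady state reachable.
4. From a holding potential of 0 mV, ramp between −100 and +100 mV every second. Record a stable baseline for subtraction.
5. Apply 10, 30, 60 and 100 µM, each until the current flattens, because the fit assumes steady state.
6. Fit I = Imax/[1 + (EC50/c)^h] separately at each voltage extreme, with concentration c and Hill coefficient h. A curve still rising steeply leaves the EC50 unresolved.
7. Heat vehicle and untransfected controls identically to expose drift and leak.

Report an apparent EC50 for primed channels at 42 °C. Support for this procedure is limited, so verify plateaus for every compound.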